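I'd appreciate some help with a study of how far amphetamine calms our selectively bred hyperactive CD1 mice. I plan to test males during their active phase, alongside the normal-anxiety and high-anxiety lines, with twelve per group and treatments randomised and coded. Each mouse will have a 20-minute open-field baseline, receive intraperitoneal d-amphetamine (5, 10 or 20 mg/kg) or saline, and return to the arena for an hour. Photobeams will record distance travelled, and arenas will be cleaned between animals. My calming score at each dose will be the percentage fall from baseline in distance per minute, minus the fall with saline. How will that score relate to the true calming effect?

The quantity of interest is a reduction in excessive activity, but only movement across the floor reaches the final number. After injection, a mouse's activity can become quiet rest, continued running, or intense movement in one place. The distance measure scores the first and last almost identically.

That matters at these doses. In mice, low doses of d-amphetamine generally increase locomotion, but from roughly 5 to 10 mg/kg upward, focused sniffing, licking and gnawing increasingly displace it. At 20 mg/kg, stereotypy is likely to occupy much of the hour. A mouse that spends half its former running time gnawing could show a fall of around 50% without being any calmer, which is as large as the effect being sought. Catalepsy is a much less plausible explanation, since it is typical of dopamine blockade.

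The saline subtraction removes habituation and the effect of injection, but saline causes no stereotypy, so this error passes straight into the score. The other lines cannot correct it either, because they may enter stereotypy at different doses. Hyperactive mice also have more running to lose, so the artefact could look specific to that line. Averaging over the hour further mixes any early running with later stationary behaviour.

The score will therefore probably overstate calming at 10 and especially 20 mg/kg, and could be strongly positive with no true calming at all. At 5 mg/kg it is ambiguous, and locomotor stimulation could make it negative. An apparent dose-dependent calming may simply trace the onset of stereotypy. The study should add lower doses, such as 0.5, 1 and 2 mg/kg, and score video in five-minute bins for locomotion, stereotypy and quiet rest. Reduced distance should count as calming only where rest or ordinary behaviour replaces running without a rise in stereotypy.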